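A haematologist would reasonably assume that an analyser which sorts cells correctly in fresh blood will do so after gentle purification. But purification makes neutrophils release the enzyme that some machines stain for, and some are then mistaken for monocytes. More generally, an identifying feature can be lost on the way to the measurement.

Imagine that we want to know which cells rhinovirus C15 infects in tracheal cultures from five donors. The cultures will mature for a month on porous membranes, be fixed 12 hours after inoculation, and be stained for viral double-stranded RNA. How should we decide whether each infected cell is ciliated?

Again, cells will be classified after an event that can change their appearance and push them into the wrong group. Infection takes the place of purification, and cilia that of the enzyme, so looking for cilia could exaggerate infection of other cell types. Blood can be counted beforehand, but we cannot tell in advance which cells will become infected, so we need a sturdier marker.

At 12 hours, infected ciliated cells can lose their apical tuft of acetylated α-tubulin while keeping the nuclear protein FOXJ1. Stain both, let FOXJ1 decide identity, and record tufts separately. Since laboratories report mixed results, check whether tuftless FOXJ1-positive cells are more frequent among infected cells than in donor-matched uninfected cultures.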